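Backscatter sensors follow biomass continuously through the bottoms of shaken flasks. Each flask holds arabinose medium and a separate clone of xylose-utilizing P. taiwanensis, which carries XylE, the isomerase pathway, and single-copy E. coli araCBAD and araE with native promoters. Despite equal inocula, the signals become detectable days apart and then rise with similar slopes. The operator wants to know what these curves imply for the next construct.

Suppose only a mutant fraction f of N inoculated cells grows, at rate μ. Detection requires D cells, so D = fN exp(μt), giving t = ln(D/(fN))/μ. Small, variable fractions therefore produce long, scattered delays, while the slopes describe mutants.

So test for a harmful component before increasing uptake. Here, even single-copy araE can impair growth, whereas araCBAD suffices. Sequence independent fast isolates, look for recurring disruptions, and rebuild the unevolved strain without the affected gene. Since labs' results differ, check that the rebuild matches the isolates in both lag and rate.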